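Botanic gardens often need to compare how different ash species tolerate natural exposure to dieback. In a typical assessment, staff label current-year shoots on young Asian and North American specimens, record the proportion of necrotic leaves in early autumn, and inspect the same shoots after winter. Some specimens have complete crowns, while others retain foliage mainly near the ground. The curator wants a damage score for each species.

Score very vigorous shoots separately, and compare species on ordinary branch shoots. In common ash, strong collar sprouts on badly damaged saplings can show unexpectedly little necrosis or overwinter death, so a combined average may reward the plants that have lost most crown.

Record each shoot's origin and provisionally classify those with more than 20 leaves as vigorous. Present both classes alongside crown condition. Because the pattern rests on limited observations and may differ between species, graph both outcomes against leaf number within each species and bed before fixing the boundary.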